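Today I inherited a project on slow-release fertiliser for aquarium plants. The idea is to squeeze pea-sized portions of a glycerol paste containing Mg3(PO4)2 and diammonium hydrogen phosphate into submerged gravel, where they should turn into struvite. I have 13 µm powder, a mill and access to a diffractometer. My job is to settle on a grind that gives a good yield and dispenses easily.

I will leave most of the powder coarse. Water has to work its way into this paste, and fines apparently hinder it even in little portions. Grinding everything could swap nearly all my struvite for the less hydrated dittmarite without making more powder react. If dispensing is difficult, I will replace about a quarter of the Mg3(PO4)2 with 3–4 µm material and accept some loss of struvite. This behaviour is not established for aquarium conditions, so I will check both hydrates by diffraction after three and seven days in a test tank.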